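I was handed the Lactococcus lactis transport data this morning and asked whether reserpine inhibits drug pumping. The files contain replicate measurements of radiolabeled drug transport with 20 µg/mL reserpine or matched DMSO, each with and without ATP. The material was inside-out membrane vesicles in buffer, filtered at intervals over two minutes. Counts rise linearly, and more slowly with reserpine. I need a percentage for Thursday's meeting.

That dose catches my eye because it suppresses Mycoplasma hyopneumoniae growth and can make an MIC fall for the wrong reason. But that error needs a readout that depends on cells multiplying. These are vesicles, so I have no growth to protect and no reason to titrate against it.

I will fit the slopes as usual and subtract the corresponding no-ATP slope from each. Percent inhibition is 100 × (1 − corrected reserpine rate / corrected DMSO rate). I will report that as inhibition of ATP-dependent transport, with the spread across replicates.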